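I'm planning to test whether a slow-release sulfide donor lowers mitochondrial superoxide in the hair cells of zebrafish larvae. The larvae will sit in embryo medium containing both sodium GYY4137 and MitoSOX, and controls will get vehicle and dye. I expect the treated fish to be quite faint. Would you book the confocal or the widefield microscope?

Test the dye before booking either. This donor can quench MitoSOX on worm agar plates. If it does so in your medium, faint fish won't establish lower superoxide on any microscope.

Incubate fish-free medium with vehicle, donor, dye plus vehicle, and dye plus donor, copying your mixing order and timing. Subtract the matching dye-free backgrounds. If the dye control is too faint, oxidize both dye samples equally.

If the signals match, book the confocal to resolve individual cells. If the donor lowers fluorescence, try staining after washout, and validate that procedure before comparing fish.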